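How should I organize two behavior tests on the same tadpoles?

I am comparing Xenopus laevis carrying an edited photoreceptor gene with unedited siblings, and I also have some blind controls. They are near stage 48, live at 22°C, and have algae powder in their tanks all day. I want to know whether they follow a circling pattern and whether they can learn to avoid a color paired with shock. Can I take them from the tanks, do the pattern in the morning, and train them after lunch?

Put the tests on separate days, because they need opposite preparation. Most importantly, withhold food for about 24 hours before the pattern test.

With algae always available, your tadpoles will probably be satiated, and many may barely swim. The fraction you see following equals the fraction you can score multiplied by the fraction of those that follow. Even if every swimmer followed perfectly, a dish in which two of five swam would give 40%, roughly what random circling can give in blind animals. Discarding the other three would just leave you with very little data.

Here is a workable order.

1. End the last meal for all groups 24 hours ahead and transfer them to clean medium. They are filter feeders, so cloudy water is still a meal. Add nothing more, even on the morning of testing.
2. Use food-free 15 cm dishes holding three to five tadpoles. Run triangles underneath, near the rim, at about swimming speed, or 18 degrees per second.
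3. Wait 15 minutes and record each animal as clockwise, counterclockwise or other (motionless, crossing the middle or colliding). Switch direction, wait another 15 minutes, and record again. Take the mean of the two following fractions.
4. Feed them right away. A day or two of ordinary meals before training is reasonable, although untested.
5. Give a meal directly before avoidance training and leave food in the arenas throughout, since hungry animals fail at that task.

Your unedited siblings should clearly outperform the blind controls. If following is poor, check for resting animals and stray algae before blaming the gene or the stimulus.

These feeding rules are working practice, and neither the size of the effect nor the ideal duration is established. At 22°C, hunger may also come sooner than in cool-reared animals. Pilot the 24 hours first, looking for healthy tadpoles that mostly keep swimming.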